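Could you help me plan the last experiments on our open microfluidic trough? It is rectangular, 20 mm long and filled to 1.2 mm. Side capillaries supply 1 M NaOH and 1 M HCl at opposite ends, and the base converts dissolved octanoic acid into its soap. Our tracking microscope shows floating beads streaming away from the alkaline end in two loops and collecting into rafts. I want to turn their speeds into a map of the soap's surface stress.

Run the trough without octanoic acid before converting any speeds, keeping both feeds, their rates and the depth unchanged. Molar acid and base can drive paired loops in a layer this deep, possibly through density differences, so streaming away from the soap source does not identify surface stress. Compare the two conditions for circulation, including its speed, and separately for raft formation. If loops persist but rafts vanish, the soap is needed for gathering beads while the feeds suffice to circulate them. Your map would then credit soap with motion that occurs without it.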